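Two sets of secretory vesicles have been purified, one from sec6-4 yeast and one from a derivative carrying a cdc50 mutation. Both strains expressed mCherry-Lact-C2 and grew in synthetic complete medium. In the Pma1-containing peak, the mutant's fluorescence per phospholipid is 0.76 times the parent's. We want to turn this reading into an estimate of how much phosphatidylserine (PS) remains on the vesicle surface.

Each reading arises from two contributions: probe bound to exposed PS, and signal present regardless of PS. Call the second B, and let x be exposure relative to the parent. If B is shared across strains and the response is linear, both unverified assumptions, fluorescence per phospholipid is F = B + kx.

The parent gives P = B + k, and the mutant gives M = B + kx. For a mutant with reduced exposure, M/P exceeds x whenever B is positive, hiding part of the loss.

Finding B requires vesicles with x = 0. Prepare them from probe-expressing sec6-4 cho1Δ cells alongside both strains. Because B depends on medium, grow all three in the same one, with 1 mM ethanolamine. Then M − B = kx and P − B = k, giving:

x = (M − B) / (P − B).

In synthetic medium, B/P may reach roughly two-thirds, a tentative figure that your measurement must replace. At that value, 0.76 corresponds to x ≈ 0.28.

Errors grow as P − B shrinks, so calculate x for each independent preparation and report its uncertainty. When P and B are indistinguishable, x cannot be determined.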